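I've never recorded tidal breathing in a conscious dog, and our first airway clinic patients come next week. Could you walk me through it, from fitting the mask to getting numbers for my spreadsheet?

Aim for a couple of minutes of calm, closed-mouth breathing through a sealed mask. Practise on two or three staff dogs this week, because handling is the hardest part.

1. Choose a pneumotach to suit the dog, roughly up to 35 L/min for toy breeds, 100 for medium dogs and 160 or more for large ones. Warm up the electronics and heater for 30 minutes.

2. Sample at 200 Hz, zero with no flow, and calibrate with a syringe near the expected tidal volume, about 10 to 15 mL/kg. Both directions should read within 3%.

3. Let the dog settle for ten minutes in a cool, quiet room with its owner. Remove the collar, avoid sedation, and postpone testing any dog in respiratory distress.

4. Use the smallest clear mask with a rubber diaphragm that seals behind the corners of the lips without touching the nostrils. Introduce it alone with treats, then attach the pneumotach directly to limit dead space.

5. With the dog standing or sitting and its neck neutral, record three runs of 30 to 60 seconds with breaks. Include ten seconds off the dog before and after as a zero check. Stop for struggling, increasing effort or colour change.

6. Select 10 to 20 breaths by fixed rules, excluding panting, sighs, swallows and movement. End each expiration at the next sustained inspiration. Inspired and expired volumes should agree within 10%. If they don't, check the zero and then the seal.

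7. Integrate flow to get volume, and export tidal volume, rate, inspiratory and expiratory times, both peak flows, and expiratory flow with 50% and 25% of the breath remaining. Calculate Te/Ti, PEF/PIF and PEF/EF50 for each breath.

8. Plot flow against time as well, and calculate the fraction of Te spent below 25% of PEF after the peak. Severe bronchial collapse can cause a long, low tail that moves too little air to show on the flow-volume loop. It isn't diagnostic on its own, so compare with your healthy dogs and rule out a leak or resting pause.

9. Enter the medians as one row per visit, with weight, breed, posture, medication and breath count. Keep the raw traces and disinfect the mask.

If a dog keeps panting, rest it and retry, or send a mask home for a week's practice. Remember that a normal resting recording doesn't exclude airway disease.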